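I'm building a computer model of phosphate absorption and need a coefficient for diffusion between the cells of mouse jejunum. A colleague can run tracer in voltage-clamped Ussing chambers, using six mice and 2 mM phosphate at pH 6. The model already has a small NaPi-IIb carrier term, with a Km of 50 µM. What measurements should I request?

You need one component, but the instrument reports a sum, and equating them inflates the component. Assays of the enzyme Sirt4 go wrong this way when all cofactor breakdown is scored as product, although some yields none.

Here, absorption includes transport through cells. Your model would count that twice, and wrongly scale it up with concentration.

A weakly expressed carrier at saturation can still account for much of the flux: jejunum favours absorption at 2 mM, even though flux is symmetric at 70 mM. Request both directions in matched pieces at zero voltage, moving the 2 mM phosphate and tracer together and keeping the receiver phosphate-free. If the fluxes agree, use either. If absorption is greater, divide the reverse flux by 2 mM to estimate your coefficient.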